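No enriched pathway, and genes that barely correlate: I would have deleted such a factor from a single-cell analysis. Yet I read that after a chromatin regulator is perturbed, it can represent real variability, possibly because different cells activate different genes. Deleting it makes the cells seem too alike.

My other reading concerns prions. Their usual signature is a band that survives protease and drops in size, but on steel it can survive without dropping, perhaps shielded by the surface. Demanding the drop hides contamination. In both fields, something real gets filed as junk for failing to resemble the textbook example.

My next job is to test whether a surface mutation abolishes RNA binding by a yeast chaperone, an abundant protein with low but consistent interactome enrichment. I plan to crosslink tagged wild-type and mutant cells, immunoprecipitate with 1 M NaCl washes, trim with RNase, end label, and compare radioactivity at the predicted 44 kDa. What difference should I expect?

I too have defined a real signal in advance, so exceptions will look like dirt. Predicted mass is my pathway test or size drop, and an off-size band is what I would throw away. If a minor form carries the label, both strains could look blank at 44 kDa, even though the mutation works. I can't predict that such a form exists, as the evidence for them is slight.

So I'll overlay the full autoradiograph on a tag blot of the same membrane, exposed long enough to show minor species. Wherever UV-dependent label matches a tag band, with neither in untagged cells, I'll divide counts by that band's unsaturated signal and compare strains.

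The mutation might also make the protein easier to cut in the extract, and fragments would appear without UV too. Before reporting a binding subpopulation, I must check whether the band, above all a faster one, grows as lysate stands or fades with protease inhibitors. Nor will I equate a blank main band with no binding, because counts also reflect how readily the RNA is labeled.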